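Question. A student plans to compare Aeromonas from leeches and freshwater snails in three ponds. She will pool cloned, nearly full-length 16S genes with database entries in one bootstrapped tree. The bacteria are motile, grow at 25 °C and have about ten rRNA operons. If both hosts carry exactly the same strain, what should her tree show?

Model answer. It need not show one cluster. Each clone represents only one of a cell's many marker genes, and when those genes differ, a single organism can occupy several branches. Unequal sampling of operons could then yield a “leech clade” and a “snail clade” from the same strain, even with strong bootstrap support.

Divergent copies create this risk in Endozoicomonas, where about a third of sequences can belong outside the main type. Whether her Aeromonas behaves similarly needs checking. She should add individual copies from complete genomes or cloned isolates, and see whether any strain is split between clades. If so, she should type both clones and database entries by diagnostic positions and analyse one type at a time. Because inference methods can disagree extensively even then, any host clade she reports should persist across likelihood, parsimony and Bayesian trees.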